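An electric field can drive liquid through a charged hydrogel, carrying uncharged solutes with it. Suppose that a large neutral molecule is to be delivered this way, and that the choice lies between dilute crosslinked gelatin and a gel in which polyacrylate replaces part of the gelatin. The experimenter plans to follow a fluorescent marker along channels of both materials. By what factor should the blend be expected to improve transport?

The answer depends on the marker's size, so the best default is a marker about as large as the intended solute. Compared with a small dextran, a large one has about half the apparent mobility in gelatin and about 1.5 times the mobility in the blend. Since 1.5 divided by 0.5 is 3, a small marker can understate the improvement for large molecules about threefold.

This behavior applies to 3 and 70 kDa Texas Red dextrans in transglutaminase-crosslinked 2% gelatin and 1.5% gelatin with 0.5% polyacrylate. Other compositions need checking, and intermediate sizes need not give intermediate values. Results also differ between laboratories, which is why the procedure tests small and large markers together in your own gels.

First, select neutral fluorescent dextrans spanning the solute's size, such as 3, 10 and 70 kDa, each at 100 µM. Check them for residual charge. Prepare at least three channels per gel in the medium intended for delivery. In gelatin, serum-containing culture medium gives only a little over half the mobility seen in buffered saline.

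Next, measure each gel's resistance R, repeating the measurement during long runs. With current I and channel length L, the field is E = IR/L. About 1 V/mm works at a depth of 0.4 mm, although thicker gels may overheat.

Then record the front's velocity under the field, and for an equally long interval without it to estimate diffusion. The apparent mobility is

μ = (v_on − v_off)/E.

Where μ varies with size, report it as transport of the marker rather than velocity of the fluid. It also leaves out the electrophoresis that a charged solute would undergo.

Finally, form the blend-to-gelatin ratio for every size. A single ratio can serve the range only when these agree within error. Base the delivery estimate on the marker closest in size to the solute.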